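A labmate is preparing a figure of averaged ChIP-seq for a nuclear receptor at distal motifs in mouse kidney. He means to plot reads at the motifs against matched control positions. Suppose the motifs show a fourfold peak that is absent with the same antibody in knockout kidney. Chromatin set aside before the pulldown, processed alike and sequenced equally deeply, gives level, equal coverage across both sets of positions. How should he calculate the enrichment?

A hasty fold change would credit the receptor with any extra reads that were already in the starting chromatin. That mistake arises when test sites and controls are unequally represented in input, as happens at intronic CTCF sites in mouse and human cells. Here, though, the set-aside chromatin is a matched, well-sequenced input, and it is level and equal at both sets of positions. Dividing by it would scale both curves by the same constant. His ordinary comparison is right, and he can carry it out as follows.

He should first remove duplicate reads and apply the same mapping filters to motifs and controls. Next he should center a window on each position, making it wide enough to reach background on either side, and cut all windows into bins of equal width. In each bin he should sum the reads and divide by the number of positions in that set, so that a larger set doesn't look more enriched.

He can then draw both averages on the same axes. The enrichment is the mean count in the central motif bins divided by the mean count in the corresponding control bins. The input and knockout curves belong alongside, scaled for library size, so that readers can see why the simple comparison holds.

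Flat input alone would not prove occupancy, because immunoprecipitation can enrich some regions even without the target protein. His peak disappears in knockout tissue with the same antibody, which answers that concern. There is also no input dip to complicate the reading.

A new chromatin preparation or a different class of sites, such as promoters, would call for a fresh look at input. For this figure, he should go ahead, report the fourfold enrichment and conclude that the receptor occupies these motifs on average.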